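When several molecules depend on one scarce partner, more of one can mean less work from the rest.

An oxygenase added to cell lysate relies on helper proteins in that lysate. A small dose restores activity, but a large one can make good enzyme look dead, probably by spreading the helpers too thinly to form complete complexes.

The antiviral sensor RIG-I normally lets go of host RNA. A mutant that cannot do so collects extra RNA from infected cells, but almost none that triggers an immune reporter. Host RNA has probably crowded out viral RNA. Both cases yield more material and less function.

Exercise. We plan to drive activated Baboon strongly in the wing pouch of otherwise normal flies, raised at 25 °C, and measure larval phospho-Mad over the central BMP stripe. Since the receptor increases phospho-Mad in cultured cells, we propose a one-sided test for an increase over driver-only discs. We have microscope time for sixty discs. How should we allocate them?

Solution. The allocation depends on whether adding a protein can only add signal, which is doubtful when its partners remain fixed. Baboon is the surplus component, and Punt, the type II receptor it shares with Thickveins, resembles the helpers or RIG-I. Thickveins probably loses Punt, while dSmad2, Baboon's favoured substrate, prevents compensating phosphorylation of Mad. The stripe fades, and the proposed test would miss this with any number of discs.

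Budget for inhibition of the endogenous pathway as well as direct output. Use two-sided tests, analysing the centre for loss and the flanks for gain. A reasonable start is twelve discs each for driver alone, Baboon, Thickveins knockdown as a loss reference, Punt alone, and Baboon plus Punt. The last two test titration, though rescue could also reflect enhanced Baboon activity. Set exposure on Baboon plus Punt, since its signal may overshoot.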